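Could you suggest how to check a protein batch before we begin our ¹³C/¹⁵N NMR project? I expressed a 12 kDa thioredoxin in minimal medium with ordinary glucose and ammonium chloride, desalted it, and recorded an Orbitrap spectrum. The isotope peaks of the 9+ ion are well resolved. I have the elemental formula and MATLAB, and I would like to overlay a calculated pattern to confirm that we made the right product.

Run isotopicdist on your formula with its default abundances. Its peaks can reportedly be misplaced by more than 15 ppm for proteins when the abundances are edited to nearly 100% ¹³C and ¹⁵N, which calls for a direct centroid calculator such as emass. Your cells grew on ordinary glucose and ammonium chloride, so this batch has the natural abundances the function was designed for. Account for any disulfide, convert each mass M to m/z = (M + 9 × 1.007276)/9, scale both patterns to 100, and compare positions and heights as usual.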